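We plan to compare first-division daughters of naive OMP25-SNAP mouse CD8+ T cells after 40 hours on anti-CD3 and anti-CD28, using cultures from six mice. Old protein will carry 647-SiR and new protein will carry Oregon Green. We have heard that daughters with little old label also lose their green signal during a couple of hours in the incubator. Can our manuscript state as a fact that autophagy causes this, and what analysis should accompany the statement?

**Statement of cause.** Yes. In this system, autophagy drives the loss by delivering labeled protein to lysosomes. Bafilomycin A slows it, and cells deficient in autophagy largely retain their label. Essentially all live first-division cells are green at the outset, so a negative reading after two warm hours will not be interpreted as absent synthesis.

**Samples.** At 16 hours, cultures will receive 3 µM SNAP-Cell 647-SiR. A day later they will receive 5 µM SNAP-Cell Block, a 45-minute synthesis interval, and 5 µM SNAP-Cell Oregon Green. Every reagent will be applied for 30 minutes at 37°C and washed away. Final washes at 4°C and holding on ice will serve as precautions.

**Primary outcome.** Synthesis will be estimated from flow cytometry immediately after washing. Live, once-divided cells will be split by old-label intensity. Their green signal must clearly exceed that of tag-negative and freshly blocked controls. Inadequate separation during setup will first be addressed with additional washes or reduced dye.

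**Secondary outcome.** Aliquots will return directly to 37°C with 20 nM bafilomycin A or vehicle for readings at 30 and 60 minutes. Two hours with and without 1 µM CCCP will provide the positive control for loss. For each mouse and subset, we will calculate:

S(t) = subset median − time-matched tag-negative median

Retention = S(t)/S(0)

Greater retention under bafilomycin will indicate lysosome-dependent loss in our cultures. Some decline despite the drug is expected and does not contradict the mechanism.

**Scope.** The causal statement will cover these cells, this reporter and this dye. We will describe immediate acquisition as a workable way to detect synthesis, without claiming that it is more accurate than a standard 30-minute washout. How much that shorter washout biases subset comparisons is uncertain, so we will not assume it is harmless.

We will report synthesis from time zero and attribute the subsequent loss to autophagy.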